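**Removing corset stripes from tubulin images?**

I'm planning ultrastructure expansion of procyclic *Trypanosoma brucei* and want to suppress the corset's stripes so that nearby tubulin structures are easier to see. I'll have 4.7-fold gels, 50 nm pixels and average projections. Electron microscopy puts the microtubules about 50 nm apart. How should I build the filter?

**Accepted answer**

Undersampling is the usual fear, but your pixels are amply small for the expanded stripes.

The risk lies in targeting one thing with a number established on another, since the number keeps its source's peculiarities. In RNA editing, guide distances that suit some demethylating enzymes can leave a different construct ineffective. Similarly, a notch filter placed by the gel factor, at 235 nm, would miss most of your stripes, and you might mistake the leftovers for other structures.

The corset sits near 300 nm, an apparent sixfold expansion, although cell length and round axonemes track the gel. Composition is the probable explanation. Fourier-transform about ten flat patches, search 190–470 nm perpendicular to the microtubules, and record the dominant band. Inverted alone, it should show the stripes. Set your notch to those measured limits, and check that the remaining image largely lacks them.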